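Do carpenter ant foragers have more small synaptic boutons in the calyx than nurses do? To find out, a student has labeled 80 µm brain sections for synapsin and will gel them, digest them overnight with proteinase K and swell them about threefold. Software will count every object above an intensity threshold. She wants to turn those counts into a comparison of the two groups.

Apply both antibodies again after digestion, before swelling the gels. If labeling starts at density D and a fraction f survives processing, expansion by E leaves fD/E³. At threefold expansion that is under 4% of D, so faint boutons can escape counting. Digestion can leave binding sites, however, and adding fresh label R gives (fD + R)/E³. Wash out the protease, then repeat the original primary and secondary incubations identically for both groups, allowing at least four days. R is poorly quantified, so check it against once-stained and no-primary gels.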